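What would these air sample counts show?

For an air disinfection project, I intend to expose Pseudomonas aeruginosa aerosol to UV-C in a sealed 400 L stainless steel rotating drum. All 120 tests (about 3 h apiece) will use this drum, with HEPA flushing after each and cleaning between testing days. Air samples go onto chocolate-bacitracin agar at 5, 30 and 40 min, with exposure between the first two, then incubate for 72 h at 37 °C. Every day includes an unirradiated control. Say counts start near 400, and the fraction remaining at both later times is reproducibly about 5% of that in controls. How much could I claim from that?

With one drum used for 120 tests, bacteria left on the walls could conceivably turn up in later samples. To be counted, though, they would have to survive drying, stay through the flush and then become airborne again. Micron-sized particles cling strongly to steel, and slow rotation provides very little force to lift them. Your treated samples would hold at most about 20 colonies, so carryover would need to supply several per sample to matter, which is unlikely. It would also add survivors, making UV-C look slightly weaker.

You can therefore claim that this exposure reduced culturable airborne P. aeruginosa by about 95%, or 1.3 log, beyond the losses in unirradiated air. The daily controls account for settling, sampling removal and natural die-off. The matching result at 40 minutes shows that the reduction persisted, with no evident recovery over those ten minutes. Report it with a confidence interval across runs, along with the UV-C dose, humidity and temperature, as the efficacy for this strain under these drum conditions.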